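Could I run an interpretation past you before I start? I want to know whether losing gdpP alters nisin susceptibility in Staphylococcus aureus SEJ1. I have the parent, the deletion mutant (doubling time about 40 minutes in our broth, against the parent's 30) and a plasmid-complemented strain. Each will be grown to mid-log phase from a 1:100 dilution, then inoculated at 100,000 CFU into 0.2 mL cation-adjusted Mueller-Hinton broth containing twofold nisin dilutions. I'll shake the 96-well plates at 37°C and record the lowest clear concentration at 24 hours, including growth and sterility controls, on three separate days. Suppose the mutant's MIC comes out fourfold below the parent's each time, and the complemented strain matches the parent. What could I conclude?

A broth MIC asks whether the inoculum can grow to visible turbidity by the time you read it, so a slow strain could look susceptible just because it hasn't got there yet. Let me see whether that could happen with yours. You're starting at 500,000 CFU/mL, and obvious turbidity needs roughly 100 million per mL, which is about eight doublings. That takes the parent around four hours and the mutant a little over five, plus some lag. Even if nisin halved the mutant's growth rate, it would be turbid long before 24 hours. The slower doubling won't account for a fourfold shift, and your growth controls will confirm that it grows out properly.

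Then there's the size of the difference. One twofold step is within ordinary MIC variation, but two steps in the same direction on three separate days is convincing. Getting the parental MIC back with the plasmid ties the change to gdpP, and argues against a secondary mutation or an effect on neighbouring genes.

So you could conclude that losing gdpP makes SEJ1 more susceptible to nisin, lowering the MIC fourfold under these conditions, and that complementation reverses it. GdpP degrades cyclic di-AMP, so raised levels of that messenger would be a natural mechanism to propose, though the MICs themselves don't establish it. I'd run it as planned and report the values for all three strains from each day.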